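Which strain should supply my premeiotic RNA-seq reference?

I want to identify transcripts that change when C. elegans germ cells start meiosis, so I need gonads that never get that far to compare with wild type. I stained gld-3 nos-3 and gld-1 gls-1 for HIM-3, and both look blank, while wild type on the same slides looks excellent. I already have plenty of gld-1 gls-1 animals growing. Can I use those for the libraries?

Best answer: Restain with anti-phospho-SUN-1, anti-REC-8 and DAPI before making any libraries. A region with reduced nucleoplasmic REC-8, crescent-shaped nuclei and phospho-SUN-1 at the nuclear envelope disqualifies a strain as your reference. Expect to find one in gld-1 gls-1, which enters meiosis despite having no detectable HIM-3. Deleting RNA regulators can abolish a marker without preventing entry, and your wild-type control only shows that the antibody works. Sequencing those gonads would put cells that have entered meiosis into your baseline, potentially hiding the changes you want. Use gld-3 nos-3 once it passes the same check.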